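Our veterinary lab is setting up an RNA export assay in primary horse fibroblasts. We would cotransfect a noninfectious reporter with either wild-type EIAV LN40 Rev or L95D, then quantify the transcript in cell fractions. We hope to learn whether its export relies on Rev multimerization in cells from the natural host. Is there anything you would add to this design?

The horse cells are the detail that matters. In human lines, L95D loses nuclear localization as well as self-association, so it fails even on RNA that tolerates poor multimerization. That mislocalization is not established in equine cells. Begin by immunostaining mutant and wild type side by side in your fibroblasts.

If L95D is less nuclear, add an SV40 nuclear localization signal to its C-terminus and to that of wild type, then stain again. You could instead switch to E109K (LN40 numbering) and stain that. Its pattern of supporting Mat while reducing Gag-Pol also holds in donkey dermal cells. If L95D is as nuclear as wild type, keep it and confirm that it supports a short Rev-dependent transcript such as mat.

Then test your own reporter alongside mat, since results do not transfer reliably even between RNAs of equal length. Collect total, nuclear and cytoplasmic RNA with the chosen mutant, its matching wild type and no Rev. Score the reporter as dependent on multimerization if its export shortfall is clearly the larger of the two.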